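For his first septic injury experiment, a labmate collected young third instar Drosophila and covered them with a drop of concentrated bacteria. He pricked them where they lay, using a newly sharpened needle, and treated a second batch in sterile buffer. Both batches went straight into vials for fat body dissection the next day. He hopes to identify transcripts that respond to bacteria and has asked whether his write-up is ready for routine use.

The write-up needs one major revision: he should coat the larvae with bacteria first and then wound them under mineral oil. Opening a pressurized larva in buffer regularly forces out gut and fat body, and a watery inoculum invites the same loss. Fresh sharpening is no safeguard. Oil keeps the organs internal while still allowing bacteria on the cuticle to infect.

The revised version should read as follows. Stack around eight sheets of parafilm and add 50 µL of mineral oil. Give rinsed larvae a quick bacterial dip, then immerse them in the oil. An OD600 of 10 in PBS has served for Enterococcus faecalis, but any other organism needs its dose tested. Place uninfected animals directly in a separate, clean pool. Pierce the flank at abdominal segment 7 or 8 with a tungsten point of roughly 1 µm. Rest every batch in oil on ice for ten minutes, which probably quiets contractions as the hole starts closing, and only then transfer to fresh food. Remove any larva with tissue hanging out. At dissection, accept wounded animals only when the puncture bears a melanized clot.

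He also needs an unwounded group, oiled and chilled alike, alongside his sterile wounds at each collection. A clean wound can itself alter immune and lipid metabolism transcripts, so host induction cannot demonstrate infection. For that, he should quantify bacterial 16S rRNA relative to a host reference transcript and compare it with uninfected animals to allow for gut bacteria.

Before adopting the revision, he should run a small batch in each medium, tallying protrusions after ten minutes and living larvae after a day. Aqueous pricking does leave some survivors, and the preference for oil comes from practical experience with no measured rates. If organs still emerge often, he should make sure the site is submerged before adjusting how deeply he pricks.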